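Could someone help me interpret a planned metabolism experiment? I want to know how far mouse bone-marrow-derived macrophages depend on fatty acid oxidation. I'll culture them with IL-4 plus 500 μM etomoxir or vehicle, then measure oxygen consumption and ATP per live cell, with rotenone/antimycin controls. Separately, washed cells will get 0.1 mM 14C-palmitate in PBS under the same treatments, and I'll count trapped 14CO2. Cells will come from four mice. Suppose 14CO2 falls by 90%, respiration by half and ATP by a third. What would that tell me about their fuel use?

Let's put two numbers on the board. Etomoxir largely blocks CPT1 in cells at a few micromolar, and we're using 500 μM, roughly a hundred times more. Reading the lost respiration as fat oxidation requires that nothing else be inhibited.

Etomoxir is activated by conversion to its CoA ester, so a large excess can tie up the macrophage's limited free CoA, which pyruvate oxidation and the TCA cycle also need. At hundreds of micromolar it also inhibits complex I and can impair adenine nucleotide exchange. Together these could readily account for halved respiration and the ATP loss. Rotenone/antimycin only tells us that the affected respiration was mitochondrial.

Does the tracer rescue us? Palmitate assays transfer most directly to fuel use in tissues such as heart, which normally burn mostly fat. Our macrophages also use glucose and glutamine, and PBS removes both. A 90% fall shows that we blocked oxidation of the supplied palmitate, but we'd see that whether fat normally provided 5% or 50% of their energy.

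So we can't conclude that fat supports half their respiration or a third of their ATP. Most of those losses are probably off-target. We should titrate etomoxir from about 1 to 10 μM, find the lowest dose that suppresses palmitate oxidation in complete medium, and measure respiration and ATP there, ideally alongside Cpt1a deletion. I'd expect both to change little, meaning that the cells can burn fat but depend on it much less than the 500 μM result suggests.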